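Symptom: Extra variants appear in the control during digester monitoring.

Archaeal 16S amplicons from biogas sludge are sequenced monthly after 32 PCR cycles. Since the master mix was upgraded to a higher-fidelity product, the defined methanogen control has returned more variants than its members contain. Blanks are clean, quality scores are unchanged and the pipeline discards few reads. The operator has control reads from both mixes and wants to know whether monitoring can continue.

Likely cause: The new mix may form more chimeras, in which an incomplete strand has been extended on a relative's template. Better base fidelity can accompany severalfold more of these. Denoising deals with most substitutions, but callers leave many chimeras behind, so a low discard rate proves little.

Check: Start from control reads that have not been chimera filtered.

1. Enumerate all two-parent chimeras of the methanogen references.
2. Flag any read fitting a chimera at least three bases better than every reference.
3. For each mix, express flagged reads as a percentage of the total. A rise with the new mix supports this diagnosis.
4. Determine the fraction of flagged reads your caller recognises, and the raw and denoised error rates of unflagged reads.

Remedy: Run control and sludge DNA with both mixes at 32 cycles and lower settings. Select on chimeras, denoised errors and usable product, minimise cycling, and establish a fresh baseline before resuming.

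Limits: This check cannot separate enzyme from buffer or programme, and sludge percentages may differ from the control's.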